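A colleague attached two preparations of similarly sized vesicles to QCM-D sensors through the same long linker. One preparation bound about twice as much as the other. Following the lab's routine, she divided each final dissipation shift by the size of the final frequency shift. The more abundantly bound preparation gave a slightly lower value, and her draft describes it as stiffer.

Loading alone could explain this. For tethered vesicles, ΔD/|Δf| falls roughly as |Δf|^−0.15, so doubling the amount bound lowers it about 10%. Extrapolating to zero will not help, since the ratio never levels off in the measurable range. She should zero both traces just before binding, check that log ΔD against log |Δf| has a slope near 0.85 for both preparations, and compare a = exp[mean(ln ΔD − 0.85 ln |Δf|)] over the binding phase. Unless a differs reproducibly, these data do not support her claim.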